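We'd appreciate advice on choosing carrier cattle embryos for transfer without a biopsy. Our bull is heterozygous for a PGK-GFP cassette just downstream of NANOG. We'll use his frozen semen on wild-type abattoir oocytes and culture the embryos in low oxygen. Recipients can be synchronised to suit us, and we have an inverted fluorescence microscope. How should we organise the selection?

Start with the cassette's address, which is next to a gene regulated during the very days when you'll be looking. In that situation a marker's own promoter may be a poor guide, since fluorescence can be held back until the adjacent gene is strongly transcribed. Shared regulatory surroundings may be responsible, but that hasn't been shown.

If NANOG has this influence, screening too soon would make you reject carriers and underrate your bull's transmission.

Mouse embryos give grounds for suspicion: PGK reporters appear around the 8-cell stage at Pou5f1 but only in blastocysts at Sox2, matching each host's strong zygotic expression. Neither date can be assumed for another gene, still less for cattle, whose major genome activation comes later. Find when bovine embryos strongly transcribe NANOG themselves, discounting maternal and trace RNA, and make that your provisional onset. Image a trial batch individually before, during and after that stage, alongside embryos from a noncarrier bull, then genotype them all. A usable stage should show about half positive, with no carriers among the dark ones. Synchronise recipients only once you have found it.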